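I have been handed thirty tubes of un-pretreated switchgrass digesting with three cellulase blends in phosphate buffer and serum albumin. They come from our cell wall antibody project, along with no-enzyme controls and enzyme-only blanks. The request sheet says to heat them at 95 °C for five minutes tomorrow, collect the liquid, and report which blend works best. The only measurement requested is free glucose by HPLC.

Raw grass, a hot block and a supernatant make me pause. If I were probing this liquid for arabinogalactan or rhamnogalacturonan-I, heating could cost me much of the signal, probably because those polymers come down with the proteins they are attached to. I would then chill, clarify and freeze, and check heated controls against unheated ones.

But the sheet asks only for free glucose. That is a small, soluble sugar with no protein attached to drag it into the pellet, and it tolerates a short heat stop. Heating also does something I need, since active cellulase could keep making glucose from dissolved fragments while the vials wait in the autosampler.

So I will follow the sheet. I will heat every tube after the same digestion time, with the caps secured, then cool, spin and filter. I will read concentrations against glucose standards, subtract the enzyme-only blank and the no-enzyme control, multiply by the liquid volume, and divide by the dry mass of grass. Then I can rank the blends by mean yield and show the replicate spread.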